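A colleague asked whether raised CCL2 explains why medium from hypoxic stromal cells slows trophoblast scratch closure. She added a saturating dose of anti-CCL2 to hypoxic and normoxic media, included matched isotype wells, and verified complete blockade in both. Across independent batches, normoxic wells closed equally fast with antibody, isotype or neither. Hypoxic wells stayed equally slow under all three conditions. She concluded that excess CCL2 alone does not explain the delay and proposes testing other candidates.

Her conclusion is sound. A saturating dose can conceal a rescue when cells need a baseline amount of the factor, because removing all of it replaces one cause of slow migration with another. That would show up as slower closure in control medium with antibody, and would call for a fine titration in both media. Here, verified full blockade left normoxic closure unchanged, so these cells do not depend on baseline CCL2 in this assay. Saturation was an appropriate test, and she should move on to the other candidates as proposed.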